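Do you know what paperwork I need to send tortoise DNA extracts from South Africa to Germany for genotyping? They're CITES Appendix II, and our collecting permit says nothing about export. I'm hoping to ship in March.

Plan on needing both a South African CITES export permit and a German import permit, since DNA extracts count as CITES specimens and your collecting permit doesn't authorise export. Start now and allow at least three to four months.

1. Ask whether both institutions are registered for CITES scientific exchange. If so, and both authorities accept your extracts as eligible, labels can replace the CITES permits. A commercial genotyping lab is unlikely to qualify.
2. Otherwise, apply for the export permit, usually through your provincial conservation authority. The national environment department, DFFE, can confirm the right office. Supply the species, tube numbers and volumes, purpose, recipient and proof of legal collection.
3. Ask that office about the Biodiversity Act (NEMBA) export permit for research other than bioprospecting, any protected species approvals, and whether your collecting permit needs amending.
4. Have the recipient apply to the Bundesamt für Naturschutz (BfN) for the import permit, using a copy of the export permit. The EU requires one even for Annex B, which covers most Appendix II tortoises. Confirm your species' listing, as some fall under the stricter Annex A.
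5. Sign a material transfer agreement covering use, data and leftover DNA. The recipient should keep it with your permits for Nagoya Protocol due diligence.
6. Check animal health requirements with your state veterinarian, including Section 20 research approval, and have the lab ask its state veterinary authority. Get any exemption for purified DNA in writing.

Ship only once everything is issued, with the original CITES documents, a customs invoice and an exactly matching sample list. Use a courier that accepts CITES material, and arrange endorsement at a designated exit port. Export permits last six months at most, so check the dates, and keep backup aliquots.

If March looks doubtful, genotyping in South Africa and sending only the data avoids the CITES paperwork altogether.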